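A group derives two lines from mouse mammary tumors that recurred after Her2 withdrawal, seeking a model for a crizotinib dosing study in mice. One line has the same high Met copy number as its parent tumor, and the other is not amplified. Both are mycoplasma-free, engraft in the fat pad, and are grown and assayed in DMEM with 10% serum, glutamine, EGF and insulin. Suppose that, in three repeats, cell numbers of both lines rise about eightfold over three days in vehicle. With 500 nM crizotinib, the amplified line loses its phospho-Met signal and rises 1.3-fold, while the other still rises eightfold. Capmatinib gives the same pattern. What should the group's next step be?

An eightfold rise in three days is three doublings, or one a day. A 1.3-fold rise is about 0.4 of a doubling, so crizotinib removes nearly 90% of the amplified line's net growth rate while leaving the other untouched. That gap, seen in three repeats, is far beyond counting error, and the matching vehicle growth rules out one line simply being slower.

Crizotinib also inhibits ALK, ROS1 and other kinases at 500 nM, so an off-target effect deserves a thought. But capmatinib is chemically distinct and much more selective for Met, and it gives the same pattern. Together with the loss of phospho-Met and the unaffected comparison line, that leaves little room for either another target or general toxicity.

The medium could have misled them, because EGF and insulin feed the same downstream pathways as Met and can bypass its inhibition. That would hide sensitivity, though, and here the drug wins with both present. Stripping them out would not change the choice of model. Loss of amplification in culture is answered by the match to the parent tumor, and contamination and engraftment are already dealt with.

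What remains is exposure in the animal. Crizotinib is heavily protein-bound in plasma and its level falls between doses, whereas the dish provides constant drug. Cells capable of doubling daily could regain ground if Met signaling recovers for much of each day. Also, a 1.3-fold rise could reflect arrest or a balance of division and death, so it doesn't promise shrinkage. Those are questions for the dosing study itself, and more culture work would not settle them.

The group should go ahead with the fat pad dosing study using the amplified line, randomizing established tumors to vehicle or a few daily oral dose levels, with the unamplified line at vehicle and top dose as the negative comparison. The one check I would build in is tumor phospho-Met shortly after a dose and just before the next. I am confident the model is suitable, and I expect dose-dependent growth inhibition, though regression is less certain.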